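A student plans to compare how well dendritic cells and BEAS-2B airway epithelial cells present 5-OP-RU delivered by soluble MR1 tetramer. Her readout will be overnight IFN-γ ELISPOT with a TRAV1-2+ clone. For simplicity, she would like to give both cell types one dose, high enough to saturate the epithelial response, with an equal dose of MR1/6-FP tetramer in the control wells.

**1. What is risky about sharing one dose?**

BEAS-2B cells need around 200 pM agonist tetramer for a half-maximal response, while dendritic cells need about 1 pM or less. Her dose will therefore be very high for dendritic cells, and under those conditions MR1/6-FP can elicit IFN-γ despite being inactive when plate-bound. This rests on one clone and hasn't been quantified, and whether epithelial cells do the same is an open question.

**2. How should she choose her doses?**

She should titrate both tetramers side by side with her clone and each cell type, from her highest intended dose down through that cell type's responsive range. Reagent-free wells define background. If the control rises, she should try a lower matched dose and verify it, since success isn't assured.

**3. Why would a non-stimulatory ligand's tetramer give a response?**

Nobody knows. The plate-bound and dendritic cell formats differ in both soluble material and presenting cells, and their doses can't be equated. She should drop the single shared dose and compare curves over the ranges where each cell type's control stays at background.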